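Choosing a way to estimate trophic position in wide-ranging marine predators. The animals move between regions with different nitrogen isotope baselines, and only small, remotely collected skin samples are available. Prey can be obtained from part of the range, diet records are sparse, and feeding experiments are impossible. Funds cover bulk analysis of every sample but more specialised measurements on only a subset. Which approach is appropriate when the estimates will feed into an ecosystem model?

Use bulk δ15N and δ13C on every sample, calibrated by amino acid δ15N on a subset, and combine them in a Bayesian hierarchical model. Bulk values alone confuse diet with location, whereas source amino acids such as phenylalanine mainly record the baseline where the animal actually fed, including regions where prey cannot be collected.

Run the bulk analyses first, reserving a few milligrams of dry skin from each biopsy. Use a consistent skin layer, and measure carbon on lipid-extracted material and nitrogen on untreated material where mass allows. Then choose roughly 25 to 40 samples spanning regions, seasons, sexes and the bulk range, with at least five per main group. Spend about a fifth of the amino acid budget on major prey.

The largest uncertainty will be trophic discrimination. The conventional 7.6‰ per step for glutamic acid minus phenylalanine usually underestimates marine mammals and birds, so use it for lower steps and a separate predator step, with a broad prior around 3.5 to 6‰ informed by related species. Check this against prey and diet records where they overlap, without using the same records for both calibration and validation.

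In cetacean skin even this can run low, partly because phenylalanine may itself rise with trophic level, so also calculate 1 + (Pro − Phe − 3.1)/4.5 from proline. Its reliability varies and it can misrank species, which would distort an ecosystem model. Use it only where it matches known diets for that species and tissue, and compare animals only within one population.

Regress bulk δ15N on phenylalanine in the subset. A tight relationship with a slope near one suggests that baseline drives most of the variation. Extend estimates to the remaining animals only if cross-validation supports it. Otherwise, report group means from the subset, which is usually all an ecosystem model needs.

Bulk analysis with a regional baseline map is the better buy when tracking shows where animals fed during the preceding months. Mixing models suit cases where the model needs diet proportions and all major prey have been sampled, which partial coverage prevents here.

Give the modellers a distribution, expecting uncertainty of roughly 0.3 to 0.5 trophic levels at best (nearer 1.5 with the generic proline constants), and have them run both extremes. Agree on definitions first, because glutamic acid largely misses protozoan steps, and skin represents only a season's feeding.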